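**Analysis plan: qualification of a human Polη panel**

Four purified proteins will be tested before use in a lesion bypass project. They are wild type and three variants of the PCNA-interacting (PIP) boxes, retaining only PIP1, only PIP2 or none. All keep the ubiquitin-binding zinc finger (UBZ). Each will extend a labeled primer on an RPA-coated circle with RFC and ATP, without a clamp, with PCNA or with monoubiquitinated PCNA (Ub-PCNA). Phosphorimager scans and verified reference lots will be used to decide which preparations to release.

**1. Fix the expected direction for each protein before viewing the scans.** In particular, the variant with no PIP boxes must be expected to fall below its own no-clamp level with both clamps.

| Boxes retained | PCNA | Ub-PCNA |
|---|---|---|
| All | Higher | Higher still |
| PIP1 | Marginally higher | Higher |
| PIP2 | Lower | Slightly higher |
| None | Lower | Lower |

Clamp loading appears to restrict access to the primer end. PIP1 or PIP3 overcomes this, whereas PIP2 alone does not, despite binding PCNA well. The UBZ gives stimulation only alongside a PIP box. Requiring the last variant to be unaffected by PCNA, or partly rescued by Ub-PCNA, would fail correct preparations.

**2. Standardize the reactions.** We will begin with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM clamp trimer, in 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. The no-clamp signal must be unsaturated and high enough to reveal a decrease.

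**3. Quantify.** For each lane, F is the signal beyond a fixed product length divided by the total signal. The clamp response is F with clamp divided by F without clamp for the same protein.

**4. Validate the run.** Wild-type responses must exceed one, confirming loading. Catalytic activity will be judged only from no-clamp lanes against the reference lots.

**5. Decide.** Release requires normal basal activity and the tabulated pattern. For the variant with no boxes, responses near one will prompt checks of loading and saturation. Responses above one will prompt checks for swapped samples or contaminating polymerase.

**6. Respect the limits.** The patterns rest on limited, qualitative evidence, so numerical ranges will come from replicate reference lots. Obstruction is an inference, and reactions without RFC will test dependence on loading. Any change in protein ratios or to a linear template will require new ranges. We will not infer cellular function from these results.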